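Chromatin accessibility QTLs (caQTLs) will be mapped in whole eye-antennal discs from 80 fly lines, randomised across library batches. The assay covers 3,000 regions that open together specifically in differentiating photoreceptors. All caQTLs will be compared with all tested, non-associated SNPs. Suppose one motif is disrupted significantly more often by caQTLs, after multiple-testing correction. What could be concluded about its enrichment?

Model answer: Batch confounding is addressed by the randomisation. A pooled test on mixed tissue does suggest dilution, much as visits by mice that probably aren't trying to drink blur a drinking-based test of tone discrimination. For caQTLs, this happens when other cell types' peaks contribute unrelated variants and idle motif matches, understating a specialised factor's enrichment.

Those peaks never enter this test. Both caQTLs and controls already lie within one cell type's accessible regions, so the comparison can be read as it stands. Among photoreceptor regions, variants associated with accessibility preferentially alter this motif, by the estimated odds ratio. That nominates a factor recognising the motif as a regulator there, without establishing causality or which protein binds.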